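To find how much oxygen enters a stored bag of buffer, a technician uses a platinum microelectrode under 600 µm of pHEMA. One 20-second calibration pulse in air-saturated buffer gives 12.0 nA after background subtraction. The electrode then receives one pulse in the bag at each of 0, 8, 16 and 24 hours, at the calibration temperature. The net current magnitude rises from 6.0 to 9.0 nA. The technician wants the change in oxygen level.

The natural first move is to scale each current by the calibration, and here that is correct.

During a pulse, the platinum reduces the oxygen that diffuses to it. Diffusive flux is proportional to the oxygen level C, and current is proportional to flux. At a fixed time in the pulse, the net magnitude is therefore I = SC, where S is sensitivity. Calibration gives I_air = SC_air. Provided S stays constant, dividing yields C/C_air = I/I_air.

That condition can fail when an electrode under thick pHEMA receives hundreds of pulses, as it would if read every few minutes all day. Each adds very roughly 0.1% to the signal, and the accumulated gain imitates rising oxygen. This electrode received only five, including calibration. The implied gain is about 0.5%, negligible beside a 50% increase even if the estimate is several times too low.

The ordinary conversion stands. Oxygen began at 6.0/12.0, or 50% of air saturation, and ended at 9.0/12.0, or 75%. The technician should report an increase of 25 percentage points.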